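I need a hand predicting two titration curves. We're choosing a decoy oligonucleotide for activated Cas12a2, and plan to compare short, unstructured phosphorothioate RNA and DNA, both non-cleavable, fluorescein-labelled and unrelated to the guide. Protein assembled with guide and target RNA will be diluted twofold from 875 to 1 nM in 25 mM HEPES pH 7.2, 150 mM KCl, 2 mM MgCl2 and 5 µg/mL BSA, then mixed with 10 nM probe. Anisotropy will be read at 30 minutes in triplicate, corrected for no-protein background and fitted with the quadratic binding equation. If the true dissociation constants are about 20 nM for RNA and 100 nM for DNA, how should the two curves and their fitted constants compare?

Anisotropy titration was developed for small fluorescent ligands that remain intact, exchange reversibly and tumble much more slowly when bound to a large partner. An activated nuclease would ordinarily violate the first requirement, but these probes are specified as non-cleavable. They are also short, unstructured and unrelated to the guide, so they should bind the exposed collateral-substrate site without needing to unfold or pair. The large Cas12a2 complex should give an ample anisotropy change.

The method also assumes equilibrium. The slowest approach occurs at low protein concentration, where the rate tends towards the dissociation rate. With a rough association constant of a million per molar per second, affinities of 20 and 100 nM imply half-times of about 35 and 7 seconds. Even tenfold slower association would allow at least five half-times in 30 minutes. Serious distortion would require binding slower still, which is unlikely for short strands entering an already opened site.

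A further requirement is that the concentrations suit the affinities. The 10 nM probe appreciably depletes free protein in the RNA titration, but the quadratic equation accounts for this, and the probe remains below both dissociation constants. Taking the stated concentrations as final, 875 nM protein binds about 98% of the RNA and 90% of the DNA. The DNA plateau is slightly less well defined, but adequately constrained for a fivefold comparison.

Both curves should therefore rise sigmoidally against log protein concentration, with RNA to the left. Half-saturation should occur near 25 nM total protein for RNA and 105 nM for DNA, and the fits should return about 20 and 100 nM. Plateau heights may differ with dye mobility, so each should be fitted separately. RNA should emerge as the roughly fivefold tighter decoy.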